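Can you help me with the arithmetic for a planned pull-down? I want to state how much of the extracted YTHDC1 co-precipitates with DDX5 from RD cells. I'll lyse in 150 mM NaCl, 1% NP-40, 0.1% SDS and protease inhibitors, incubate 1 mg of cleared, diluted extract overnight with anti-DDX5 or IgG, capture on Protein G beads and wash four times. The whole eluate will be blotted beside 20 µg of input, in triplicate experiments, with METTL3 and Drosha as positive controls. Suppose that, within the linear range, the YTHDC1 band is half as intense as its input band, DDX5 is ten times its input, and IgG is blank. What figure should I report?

I'll start from the input lane: 20 µg is 2% of the 1 mg used. A YTHDC1 band half that intense represents 1% of the extracted protein, and a DDX5 band ten times its input represents 20%.

Co-immunoprecipitation is easiest to interpret with soluble proteins in stable, discrete complexes. These two are nuclear RNA-binding proteins, so I wonder whether RNA tethers them together. Without nuclease it could account for much of the signal, and neither blank IgG nor the positive controls would exclude it. However, YTHDC1 carried down on RNA has still co-precipitated. Tethering would alter a claim of protein-mediated binding, which would need an RNase comparison, but it leaves this figure intact.

The method also relies on complexes dissolving and surviving. Some chromatin-bound protein may stay in the pellet, and some partners may separate during the overnight incubation and washes. Because the input is the same cleared extract, pellet losses don't enter the calculation, and dissociation simply makes this a recovery under the stated conditions.

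I would report that about 1% of extracted YTHDC1 co-precipitated with DDX5, with 20% of DDX5 recovered and no detectable IgG signal, giving the mean and spread of the three experiments. Dividing by bait recovery gives 5%, but that is an extrapolation assuming the captured DDX5 is representative, so I would keep 1% as the measured figure.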